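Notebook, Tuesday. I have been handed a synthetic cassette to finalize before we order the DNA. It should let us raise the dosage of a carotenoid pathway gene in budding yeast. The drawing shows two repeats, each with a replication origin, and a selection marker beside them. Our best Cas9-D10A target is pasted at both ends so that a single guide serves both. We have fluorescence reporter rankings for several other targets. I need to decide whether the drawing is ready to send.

Using one guide is tidy, but it commits me to two potentially strong nicks, and a symmetric cassette like this can fail to expand at all. I want unequal nicks. I will keep our best target at one end, put a different target with about a third to half its activity at the other, and express both guides. I will also order a version with a weak target, since a guide that does almost nothing alone can multiply its partner's effect.

The reporter only gives me a shortlist. That marker could move a target farther from the repeats and change its strength, so I must measure each guide alone in the finished cassette, alongside the pair and a no-guide control.

I will induce triplicates for three days, run qPCR, and divide copies gained by generations. The version with the largest absolute gain wins. The evidence behind this design is limited to a few pairs, so my ratio is only a starting guess. Afterward I will confirm the structure with long reads and choose clones by pigment yield.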